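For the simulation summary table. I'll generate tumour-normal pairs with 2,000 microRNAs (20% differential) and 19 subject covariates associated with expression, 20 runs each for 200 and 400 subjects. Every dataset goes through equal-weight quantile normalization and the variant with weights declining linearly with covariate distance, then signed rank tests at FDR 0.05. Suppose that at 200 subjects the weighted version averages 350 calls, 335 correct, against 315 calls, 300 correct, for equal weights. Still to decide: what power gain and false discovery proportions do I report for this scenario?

Each dataset contains 400 truly differential microRNAs, which is 20% of 2,000, so that is the denominator for power. The weighted version recovers 335 of 400, or 83.75%, and equal weights recover 300 of 400, or 75%. Each method averages 15 false calls, giving 15/350 for the weighted version and 15/315 for equal weights.

Could weighting simply be adding noise? That would be a risk if the covariates were unrelated to expression, since the weights would then shrink the effective reference set for no benefit. Here the 19 covariates are generated to be associated with expression, and scoring against the known truth shows 35 more correct calls with no more false ones, so the concern does not apply to this scenario.

For 200 subjects, averaged over 20 runs, I will report a power gain of 8.75 percentage points (83.75% versus 75%). The false discovery proportions, calculated from the mean counts, are 4.3% for weighted and 4.8% for equal-weight normalization, both below the nominal 5%.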